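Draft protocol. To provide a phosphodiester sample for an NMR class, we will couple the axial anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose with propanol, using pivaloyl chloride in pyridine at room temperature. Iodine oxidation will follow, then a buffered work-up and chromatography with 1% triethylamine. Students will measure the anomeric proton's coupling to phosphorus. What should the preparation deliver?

Comments. Acidic silica is the obvious threat, but the triethylamine covers that. Less conspicuous is the medium, adopted by habit and never varied. Bulk ingredients can redirect a process because their small effects scale with their amount. Even routine buffer salt can abolish weak assembly of engineered light-harvesting proteins, by an unknown mechanism.

Here the bulk ingredient is pyridine, which can substitute for the activated anomeric phosphorus group. Expect a potentially large loss to the N-glycosyl pyridinium salt, which has no phosphorus coupling to show the class. Revise as follows.

1. Couple in sterically hindered 2,6-lutidine, with five equivalents of propanol and 4.5 of pivaloyl chloride.
2. Allow about a day, checking by ³¹P NMR.
3. Oxidise with iodine in 50:1 lutidine/water at 0 °C.
4. Expect about 40% of diester, with a proton–phosphorus splitting of 6–7.5 Hz.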